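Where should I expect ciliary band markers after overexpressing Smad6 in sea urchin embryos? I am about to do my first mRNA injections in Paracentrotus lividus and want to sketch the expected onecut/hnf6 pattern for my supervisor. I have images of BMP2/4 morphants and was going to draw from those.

You need two sketches, because the answer depends on dose. Under about 180 µg/ml, Smad6 selectively inhibits BMP, and onecut/hnf6 spreads dorsally as in your images. Over about 220 µg/ml, it also suppresses the Nodal response that keeps the ventral side clear, so staining fills the ectoderm. The interval between is uncertain, and both limits are approximate. Inject doses on either side and check chordin by in situ hybridization at swimming blastula. Use the morphant drawing only where chordin survives and dorsal msx disappears, since msx is lost in both cases.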